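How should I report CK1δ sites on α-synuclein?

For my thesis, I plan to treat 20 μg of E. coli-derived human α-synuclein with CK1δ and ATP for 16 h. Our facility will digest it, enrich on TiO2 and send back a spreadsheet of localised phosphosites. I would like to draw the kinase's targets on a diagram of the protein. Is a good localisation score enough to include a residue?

Best answer: No, that score concerns where a phosphate sits and says nothing about what put it there. With this substrate and PKR, around half the identified sites also turn up in kinase-free incubations. Not every lab sees the same thing, so find out what happens with your protein and CK1δ.

Send the facility at least three independent complete reactions and three containing substrate and ATP without enzyme. You need the repeats because these sites flicker in and out of detection. Ask for an equal β-casein spike and identical processing and searching, with a blank and the controls injected first. Then tally each site by condition.

Clean controls let you attribute reproducible sites to your CK1δ preparation. If sites appear in them, begin by trying peak areas. Extract these from all runs, whether or not the peptide was identified, divide by the β-casein signal, and look for an increase greater than the spread among replicates.

Draw the sites that pass as filled circles. The remainder may be targets too, so give them open circles.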